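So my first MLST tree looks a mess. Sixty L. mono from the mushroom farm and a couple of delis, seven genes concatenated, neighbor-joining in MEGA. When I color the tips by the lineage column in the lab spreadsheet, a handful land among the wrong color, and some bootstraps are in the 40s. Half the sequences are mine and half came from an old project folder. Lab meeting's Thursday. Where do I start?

Start with the alignment, because with two sources of sequences my best bet is that they were put together differently. Recolor the tips by yours versus the old folder. If the tree splits by source or has very long branches, suspect gene order, orientation or trimming. With the Pasteur scheme, each concatenate should normally be 3,288 bp, with essentially no gaps.

Next, run the sequences through BIGSdb-Lm, misplaced isolates first. Exact allele matches give you clean, trimmed sequences to download, and known STs give you a clonal complex and lineage independent of the spreadsheet. Check the traces or assemblies for any inexact matches.

If the database agrees with your tree, the spreadsheet is the likely problem. Ask how that column was filled in, since rows slip during sorting and lineage is often inferred from serogroup, which can mislabel lineage III or IV isolates. If one isolate has alleles typical of different lineages, build single-gene trees. One discordant locus suggests a swapped file or real recombination, and resequencing it from a fresh colony will separate those.

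Then rebuild. Align each gene with MUSCLE, concatenate in one fixed order by isolate ID, and add references such as F2365 for lineage I, EGD-e for II, HCC23 for III and FSL J1-208 for IV. Neighbor-joining with Tamura-Nei distances, pairwise deletion, 1,000 bootstraps and midpoint rooting is fine. Keeping one tip per ST, labeled with isolate counts, makes it much easier to read.

Bootstraps in the 40s are normal within a lineage, where seven genes offer few informative sites, so just hide values below 70. The split between I and II should be strongly supported. If it isn't, look again for a mixed concatenate.

For Thursday, show the rebuilt tree colored by database lineage and list any unresolved isolates. If the old files can't be verified in time, present your own thirty with the references.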